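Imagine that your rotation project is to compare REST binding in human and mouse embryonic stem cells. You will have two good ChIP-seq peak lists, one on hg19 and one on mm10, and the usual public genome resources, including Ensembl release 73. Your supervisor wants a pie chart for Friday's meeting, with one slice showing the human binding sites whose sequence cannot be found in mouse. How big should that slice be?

Most of you would run permissive liftOver and draw the failures, about 30%. Ensembl's EPO multispecies alignment also leaves about 30%, but they are partly different peaks. Only about 15% fail both. So run liftOver at minMatch 0.1, query EPO for at least one base aligned to a mouse base, and put only double failures in that slice. Nobody has established how accurate the one-source placements are, so check a few hundred at a common 10% cutoff for matching flanking genes, and see that shared placements agree. If they hold up, draw the smaller slice.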